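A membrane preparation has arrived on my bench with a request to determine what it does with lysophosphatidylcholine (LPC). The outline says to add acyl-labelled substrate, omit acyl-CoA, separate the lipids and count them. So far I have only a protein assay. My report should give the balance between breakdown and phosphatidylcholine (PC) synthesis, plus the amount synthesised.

My dose could determine my answer, because oversupplying LPC may replace PC with fatty acid as the chief product. That effect is not well established, so I will vary the dose to check. First, though, I need the preparation's own LPC measured, and my standard addition must match it. For scale, safflower microsomes carry approximately 14 nmol/mg protein. My transacylation total will include diacylglycerol, since some PC probably ends up there. To estimate PC made, I will divide that total by twice the specific activity, recalculated over added and resident LPC together.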